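Anyone mapping radioactive particles in a slice of resin would naturally assume that each hotspot marks a particle. In a high-voltage gas detector, though, dust and air pockets make hotspots too, probably through electrical discharge. They give themselves away over time, fading or climbing while a long-lived source holds steady.

A spot is so simple a shape that several processes can draw it, and counting spots adds them all together. Now let's take that into the brain.

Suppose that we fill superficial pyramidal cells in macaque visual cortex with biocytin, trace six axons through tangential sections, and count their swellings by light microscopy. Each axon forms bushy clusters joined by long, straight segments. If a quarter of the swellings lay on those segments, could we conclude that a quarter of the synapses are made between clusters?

The swelling is our hotspot and the synapse our particle, and once again we have only appearance to connect them. Anything else that widens the axon will be counted, as the air pockets were. If such things favour the straight segments, our quarter is too high.

We have grounds to suspect that they do. In the corresponding cells of the cat, only about half of the linking swellings form synapses. The others hold mitochondria and lack vesicles. Cat counts are therefore multiplied by about 0.55 on linking segments and about 1 in clusters.

A different species and label need their own factors. Fixed tissue offers no time course to watch, so we must look inside. Choose swellings of all sizes from both compartments in several cells, and follow each through serial electron micrographs, seeking vesicles and a postsynaptic density. Divide the synaptic ones by all those examined, multiply each compartment's count by its own fraction, and then recalculate the share.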